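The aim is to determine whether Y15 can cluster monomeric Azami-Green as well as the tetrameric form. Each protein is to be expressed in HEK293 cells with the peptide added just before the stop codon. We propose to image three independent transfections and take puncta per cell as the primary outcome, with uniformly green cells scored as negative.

Both the constructs and the outcome need amending. Fluorescent proteins that finish on Y15 assemble weakly, so each fusion will instead begin with all fifteen tag residues, followed by a short glycine linker, Azami-Green and HA.

Puncta counts would mostly report the cargo's oligomerization. The tagged tetramer forms strong puncta, while the tagged monomer clusters but looks uniform and would be wrongly scored negative.

The primary outcome will be anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here G corrects detector bias, and the parallel and perpendicular intensities each have untransfected-cell background removed. Each fusion will be compared with its own untagged form and a control carrying a central proline in the tag.

Uniform cells with unchanged r will prompt checks of tag placement, expression and protein integrity. Lysate pelleting will supply supporting evidence. We expect about nine-tenths of the tetramer to pellet and about two-thirds of the monomer to stay soluble despite clustering.

A fusion with reduced r will be classed as clustered, and its images will decide only whether those clusters are visible.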